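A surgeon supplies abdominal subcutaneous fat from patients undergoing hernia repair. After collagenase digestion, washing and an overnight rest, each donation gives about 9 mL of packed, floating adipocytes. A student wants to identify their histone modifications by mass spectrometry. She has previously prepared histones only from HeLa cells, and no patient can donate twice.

**1. What should she change from her HeLa routine, and why?**

She should omit nuclear isolation and homogenize the whole cells in acid. Isolating adipocyte nuclei first can cost half or more of the obtainable histone, with losses that differ between donations. It also offers little cleanup. Fat occupies over 95% of these cells, so there is probably little cytoplasmic protein, and most nonbasic proteins precipitate in acid anyway. The oil can be removed afterwards.

**2. How does she process one donation?**

She drains the medium, adds 0.33 M (0.66 N) sulfuric acid and immediately gives five Dounce strokes. No volume ratio is established, so 9 mL, matching the cells, is a reasonable start. Only water dilutes the acid:

Final molarity = 0.33 × acid volume / (acid volume + residual aqueous volume).

With 1 mL of water remaining, this gives about 0.30 M.

She spins at 250 × g for 10 minutes and discards the oil. She keeps both the pellet and the aqueous layer, since either may hold histones, and resuspends them together in a clean tube. After 2 hours of slow rotation at 4°C, she spins at 100,000 × g for 60 minutes at 4°C and precipitates the supernatant with 25% trichloroacetic acid.

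**3. How can she tell whether it worked?**

She should expect roughly 80–140 µg by Bradford assay against albumin. Histones should account for about two thirds of Coomassie staining, although comigrating proteins such as globins can inflate that estimate. Because the supporting evidence comes from one laboratory, she should also immunoblot equal cell equivalents of whole cells and extract, looking for nearly all the H3 and at least 70% of the H2B. Loading equal protein would show enrichment and conceal losses.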